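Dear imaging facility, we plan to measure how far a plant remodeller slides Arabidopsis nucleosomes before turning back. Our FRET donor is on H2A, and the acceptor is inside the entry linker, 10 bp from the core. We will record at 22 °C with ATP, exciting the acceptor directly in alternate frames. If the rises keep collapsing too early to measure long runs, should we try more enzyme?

Blinking is the usual suspect, but your alternate frames will identify a dark acceptor. Our concern is that the label must travel into a close contact between molecules. Extra bulk at a working surface can spoil function in something that looks intact. With three HA tags on its tail, the human channel TRPM2 reaches the cell surface yet opens poorly, probably because a gating domain is disturbed.

Your acceptor could likewise hinder DNA entering the core, so that failed pulls get counted as turns. For a plant enzyme this is only a suspicion, and results elsewhere are mixed.

Before adding enzyme, run native-gel sliding assays on your construct beside unlabelled and exit-labelled versions with matching linkers. Also record with enzyme but no ATP, and with a non-hydrolysable analogue, since binding can give about half the rise and equally frequent collapses. If your construct shifts less completely, report the collapses as possibly dye-induced, and measure travel with an exit-side dye, keeping the entry linker long.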